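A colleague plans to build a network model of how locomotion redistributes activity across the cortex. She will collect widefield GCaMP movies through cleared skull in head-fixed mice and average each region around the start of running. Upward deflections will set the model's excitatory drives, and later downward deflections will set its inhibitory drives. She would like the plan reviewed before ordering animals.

Most people would start by fitting the averaged ΔF/F directly, but that could build false inhibition into the model. In this preparation, running makes even GFP brighten rapidly and then dim slowly, with no calcium sensing involved. Glass windows are worth using because they largely eliminate the brightening, but they leave the dimming. She should add two or three GFP-only mice to the order, matched in preparation, expression, optics and running, and process them identically. She should then fit drives only for regions and periods where the GCaMP response clearly exceeds the GFP response.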